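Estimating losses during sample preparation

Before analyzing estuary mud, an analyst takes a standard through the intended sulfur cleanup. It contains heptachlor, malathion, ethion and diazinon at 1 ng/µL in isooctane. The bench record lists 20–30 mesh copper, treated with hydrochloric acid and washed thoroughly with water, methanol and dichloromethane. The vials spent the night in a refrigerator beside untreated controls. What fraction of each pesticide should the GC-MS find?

Predict roughly 85–90% for all four. Their reputation for degrading on copper comes from fine powder, and applying it to coarse, well-rinsed granules can put an estimate tens of percentage points too low. Ranking them by reactivity likewise exaggerates their differences. Granules, probably because they expose less surface, are at least as gentle overall as tetrabutylammonium sulfite. Evidence is limited to clean solvent, so verify the estimate here and in spiked mud extract. Divide treated by untreated response, each normalized to an internal standard added after cleanup, and multiply by 100.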